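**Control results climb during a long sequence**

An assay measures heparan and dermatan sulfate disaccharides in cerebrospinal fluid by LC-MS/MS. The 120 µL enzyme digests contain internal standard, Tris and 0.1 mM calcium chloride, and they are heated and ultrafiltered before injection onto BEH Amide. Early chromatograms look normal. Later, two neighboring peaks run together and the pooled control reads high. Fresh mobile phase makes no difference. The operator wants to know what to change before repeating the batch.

Bring each completed digest to 2.5 mM EDTA before heating. Its job is column protection, so it is needed even though heat inactivates the enzymes. Calcium passes through ultrafilters and is suspected of impairing this column even when dilute. Overlapping isomers then read high, and a replacement column would face the same exposure.

1. Add 3.1 µL of 100 mM EDTA per 120 µL digest, including blanks and calibrators. Make sure this exceeds total calcium and magnesium.
2. Heat sealed at 95 °C for 10 minutes, then spin for 5 minutes at about 3,400 × g.
3. Spin the supernatant through 30 kDa regenerated cellulose. Avoid polyethersulfone and polypropylene filter plates, which can introduce intense PEG-like peaks.
4. Dilute 1:1 with acetonitrile in glass inserts.
5. Restart on a conditioned column that resolves the isomers.

Support for this remedy is limited to one laboratory, so verify that the control's retention, widths and resolution now hold. If EDTA substantially suppresses the signal, send its elution window to waste or use a smaller excess.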